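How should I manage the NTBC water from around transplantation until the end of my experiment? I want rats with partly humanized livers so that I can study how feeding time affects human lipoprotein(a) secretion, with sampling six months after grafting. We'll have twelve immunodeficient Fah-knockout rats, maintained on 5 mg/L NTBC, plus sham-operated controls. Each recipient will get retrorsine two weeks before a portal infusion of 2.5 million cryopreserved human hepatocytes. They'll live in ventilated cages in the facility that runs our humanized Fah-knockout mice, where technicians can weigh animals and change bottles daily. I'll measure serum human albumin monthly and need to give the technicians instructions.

The technicians already cycle NTBC for humanized mice, so their schedule is the obvious one to borrow. It relies on the host liver surviving each withdrawal and recovering when the drug returns, and I need to know whether these rats can do that.

They will have had retrorsine, which blocks hepatocyte division long after the two-week interval. An untreated mouse replaces lost hepatocytes during rescue, whereas these rats will replace them poorly. Fah-deficient rats are also prone to severe injury and fibrosis. Meanwhile, 2.5 million cells amount to around one percent or less of a rat's hepatocytes, and only some will engraft. Full withdrawal could therefore destroy host tissue faster than the graft can take over. Daily weighing helps, but restoring NTBC cannot bring back dead cells, and monthly albumin is much too slow to warn me.

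Staying at 5 mg/L would avoid that danger but give up much of the selection I need. A low dose with regular recovery periods should make the injury more gradual, although my numbers will be starting estimates.

The drug also matters at sampling. Rats drink mostly when they eat, so shifting meals shifts NTBC intake. On a marginal dose, the feeding groups could differ in liver injury and inflammation, which could alter lipoprotein(a). Finishing on a fully protective dose should largely remove that difference, and established human cells should persist without selection.

I would tell the technicians to keep 5 mg/L through retrorsine treatment, surgery and the first few days of recovery, then give 1 mg/L for a week. After that, they should alternate a week at about 0.2 mg/L with four days at 5 mg/L, never using plain water. They should weigh daily, and at 10 percent loss from the cycle's starting weight, or any lethargy or jaundice, restore 5 mg/L and call the veterinarian, resuming after recovery with the low dose doubled. Shams get the same retrorsine and water schedule, and every rat stays on 5 mg/L from a month before the feeding comparison through final sampling.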